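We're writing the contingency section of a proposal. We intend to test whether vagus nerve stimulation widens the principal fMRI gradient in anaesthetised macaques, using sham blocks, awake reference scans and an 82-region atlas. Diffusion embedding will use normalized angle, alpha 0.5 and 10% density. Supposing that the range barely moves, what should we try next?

Consider how much is stripped away between the scanner and that one number. An analysis that ignores weaker relationships and levels out the remainder may stay flat while the system underneath changes.

Yours keeps some eight links per region before compressing the affinities. It can overlook even the re-expansion produced by arousing thalamic stimulation, probably for want of contrast. You might therefore increase the current, or give up, when stimulation was already effective.

Try other kernels and densities, and write them into the main plan now. On limited evidence, cosine or 50–90% density can detect state effects that the defaults miss, whereas tuning alpha offers little. Use cosine at 10% as primary, with normalized angle at 10%, 50% and 90% beside it. Make sure that the graphs stay connected, increasing density for all scans otherwise, and report each variant's standardized effect. True restoration should move range towards the awake value across settings, with no such shift during sham.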